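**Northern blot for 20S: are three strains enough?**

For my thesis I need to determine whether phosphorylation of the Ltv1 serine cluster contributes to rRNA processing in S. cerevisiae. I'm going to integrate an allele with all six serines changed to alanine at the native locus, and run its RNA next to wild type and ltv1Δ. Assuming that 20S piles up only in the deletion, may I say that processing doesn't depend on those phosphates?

**Best answer**

No. You should expect that very blot, but the conclusion doesn't follow. Six-alanine Ltv1 processes rRNA normally, whereas S336A/S339A/S342A accumulates 20S, grows poorly and is retained on pre-40S particles. Changing the remaining serines hides the defect, possibly by weakening binding or by altering the local structure. More replicates of your three strains won't bring it out.

Integrate that triple and a couple of other partial combinations while you are making the six-alanine allele, as subsets are not interchangeable. Add S336E/S339E/S342E too. It is an imperfect mimic of the phosphorylated state, but it supports nearly normal growth.

For every strain, including wild type and the deletion, probe for 20S, score plates after 3 days at 23 °C, and immunoblot a 7–45% sucrose gradient for Ltv1 in the 40S fractions. The gradient tells you whether a processing defect comes with failed release.

Base the thesis chapter on the whole set, and load the alanine triple directly beside the six-alanine mutant so that readers can see the contrast.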